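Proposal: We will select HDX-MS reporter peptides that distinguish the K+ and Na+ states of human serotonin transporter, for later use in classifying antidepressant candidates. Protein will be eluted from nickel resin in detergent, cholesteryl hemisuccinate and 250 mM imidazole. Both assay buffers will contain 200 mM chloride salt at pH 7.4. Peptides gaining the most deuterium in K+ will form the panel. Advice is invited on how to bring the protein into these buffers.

Review: Ionic strength is the customary objection to a salt swap, but your two buffers match.

The open step matters because it decides whether a reagent from the preparation accompanies both states into the assay. Supplying it equally is harmless only if they answer to it equally. When they don't, ranking by largest difference can favor the very signals that the reagent inflates.

Even a fiftyfold overall dilution would leave 5 mM imidazole. Through an unidentified mechanism, imidazole elevates uptake in K+, though not materially in Na+, in TM1b, part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. Your panel could end up reporting partly on the eluent. Simply excluding those regions would lose good reporters, since loop 3 and a short intracellular part of TM12 also respond to K+ itself.

Please don't rely on balanced carryover to subtract out. Specify size exclusion or dialysis into each assay buffer, with constant detergent and lipid, followed by a ligand-binding check. Select peptides whose differences in this material exceed replicate error at consecutive labeling times. Should the later screen need direct dilution for speed, first test both ions with and without imidazole, at the equilibration and labeling concentrations and matched pH, and keep only the reporters that it leaves unchanged.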